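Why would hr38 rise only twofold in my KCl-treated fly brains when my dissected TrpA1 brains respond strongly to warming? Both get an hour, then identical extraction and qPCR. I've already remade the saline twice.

You are most likely harvesting too early for KCl. Twofold is about right at an hour, so your saline is probably fine. I would consider these causes in order:

1. KCl induces hr38 more slowly than TrpA1 in dissected brains, taking about 90 minutes to reach a similar level. The reason and the peak time are uncertain, so compare 60, 90 and 120 minutes of continuous KCl with time-matched saline controls.
2. The glial sheath buffers the brain against potassium. Try 90 mM, replacing NaCl, with 2 mM calcium and no more than 4 mM magnesium, since standard HL3's 20 mM suppresses calcium entry.
3. Sustained potassium can cause depolarization block and calcium channel inactivation, whereas TrpA1 can drive repeated firing. Try three to five 2-minute pulses, harvesting 90 minutes after the first.
4. Warming itself may contribute to the TrpA1 response. Check by warming brains without the driver.

Run the time course first, adding freshly dissected brains to see whether incubation raises your baseline. If it does, rest the brains for two hours before stimulating. If KCl still gives twofold after the other checks, use TrpA1 when you need a larger window.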